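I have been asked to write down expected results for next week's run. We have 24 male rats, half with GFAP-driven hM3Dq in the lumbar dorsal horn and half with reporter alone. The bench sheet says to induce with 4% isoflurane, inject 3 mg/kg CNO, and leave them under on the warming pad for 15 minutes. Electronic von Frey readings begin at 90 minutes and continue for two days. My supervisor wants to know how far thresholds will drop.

My prediction for this sheet is essentially no drop, at 90 minutes or on either following day. I keep coming back to what the rats are doing when the receptor switches on. They are lying still, with hardly any Aβ traffic from their paws. That input seems to be what turns astrocyte activation into synaptic strengthening, and without it C-fiber transmission tends to weaken. Being awake for the readings comes too late. I won't predict raised thresholds either, since synaptic depression need not produce analgesia.

To see hypersensitivity, I need habituated rats injected intraperitoneally while awake and released straight away. I'll standardize handling and film the first 15 minutes. Merely shortening the isoflurane is an untested fix.

The behavioral evidence can't distinguish lost input from the anesthetic's own action, but awake dosing avoids both. To check our setup, I'll propose a pilot with six rats per vector per dosing condition, read at 1.5, 4.5, 24 and 48 hours. I'll compute mean hM3Dq change minus mean reporter change for each condition and compare the two.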